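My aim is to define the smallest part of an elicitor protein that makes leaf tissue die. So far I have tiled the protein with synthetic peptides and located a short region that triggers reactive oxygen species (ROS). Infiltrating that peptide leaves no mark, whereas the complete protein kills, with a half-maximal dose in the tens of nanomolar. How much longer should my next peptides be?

Your region may already be long enough. Free peptides can fail to kill where identical carrier-bound segments succeed, so lengthening them could inflate your minimum. Keep peptides for ROS, and map death with purified, uncleaved fusions to His-tagged maltose-binding protein. Test the core, a flanked version and truncations at 1 µM against carrier alone and the full-length fusion. Accept a negative only when an intact fusion repeatedly matches the carrier while a longer one kills. This advice rests on one elicitor family, so include your free core to see whether format matters.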